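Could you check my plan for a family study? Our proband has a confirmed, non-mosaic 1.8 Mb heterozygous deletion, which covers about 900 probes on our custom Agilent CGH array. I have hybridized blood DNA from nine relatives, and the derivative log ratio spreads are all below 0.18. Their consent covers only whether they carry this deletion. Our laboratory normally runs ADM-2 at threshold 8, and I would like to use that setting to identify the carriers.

Go ahead with threshold 8. A strict threshold causes trouble when the variants you want span only a handful of probes. The ADM-2 score rises roughly with the absolute mean log2 ratio times the square root of the probe count, divided by noise, so those small variants often pass at 6 and disappear at 8.

Your only target covers about 900 probes. With a log2 ratio near −1 and arrays as quiet as yours, it will score far above either threshold. Lowering the setting and adding filters would find no further carriers of the inherited deletion.

Run your normal analysis with centralization and GC correction on, using the proband as a positive control. Then view the region in each relative. A carrier should show a continuous drop to around −1, with boundaries matching the proband's, while a non-carrier should stay near zero. Check sample identities, confirm carriers by your usual independent assay, such as qPCR, and state in each report that only the familial deletion was assessed.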